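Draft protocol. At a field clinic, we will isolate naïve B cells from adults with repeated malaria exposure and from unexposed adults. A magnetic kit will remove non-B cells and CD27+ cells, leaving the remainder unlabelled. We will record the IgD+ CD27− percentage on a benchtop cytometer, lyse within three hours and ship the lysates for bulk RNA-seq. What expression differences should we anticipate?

Comments. Activation by bound beads is the familiar concern, but the cells you keep will be unlabelled.

That convenience means your product is simply whatever the depletion leaves behind. The make-up of a remainder depends on the starting material, so an identical procedure can deliver different mixtures from different sources. Repeated malaria exposure expands atypical memory B cells, many of which lack CD27. They may stay in your preparation, and those retaining IgD would also pass your cytometer check. You might therefore see higher memory-associated transcripts in exposed donors even if their naïve cells are entirely ordinary.

Treat that as a possibility to test, since the evidence comes from other methods and differs from lab to lab. IgD+ CD27− gates drawn computationally on sequencing-based protein profiles can contain about 30% memory cells, in a disease-dependent way. Fluorescence sorts from healthy adults appear largely free of them, for reasons not understood. Neither gives the purity of your kit.

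Please add these steps:

1. Reconstruct receptor sequences from every donor's RNA-seq, because the cytometer percentage cannot establish that cells are naïve.
2. Look for IgM/IgD receptors at or near germline, counting mutations in each. Avoid estimating contamination from raw read fractions, which a few plasmablasts can inflate.
3. Move to sorting with added CD20, CD21 and CD24 gates only if contamination is evident. Expect cell losses, and remember that their support is computational and that disease bias persists after them.
4. Compare memory content between groups. If it differs, confirm the leading genes in single cells with unmutated receptors before attributing them to naïve cells.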